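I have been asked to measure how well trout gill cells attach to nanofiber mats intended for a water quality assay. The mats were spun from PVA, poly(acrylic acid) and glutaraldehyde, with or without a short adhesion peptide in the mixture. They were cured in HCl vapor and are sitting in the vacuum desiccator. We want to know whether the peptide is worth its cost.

I need the peptide to still be there when the cells arrive. Rinsing first in water or medium would let it leach away, and I would wrongly conclude that it adds nothing to plain PVA. So I will put both sets of dry mats straight into 1 M NaOH for 12 hours at room temperature, wearing gloves and goggles. That should retain it with no coupling step. Afterward I will change the medium until its pH stays the same as fresh medium. I cannot assume trout cells recognize this peptide, so I will compare attachment after gentle shaking.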